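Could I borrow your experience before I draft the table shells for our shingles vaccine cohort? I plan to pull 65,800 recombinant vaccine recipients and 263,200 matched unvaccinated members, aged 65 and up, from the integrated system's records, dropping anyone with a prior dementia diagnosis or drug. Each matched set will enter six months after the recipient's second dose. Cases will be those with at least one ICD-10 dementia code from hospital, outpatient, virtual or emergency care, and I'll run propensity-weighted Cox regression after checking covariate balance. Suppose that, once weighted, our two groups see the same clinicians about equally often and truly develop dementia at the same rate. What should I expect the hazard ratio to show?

If I imagine this study reporting a spurious effect despite an excellent balance table, I look first at the step that table cannot see, which is how dementia becomes a code. A single code will admit some errors and tentative diagnoses. But to move the hazard ratio, those must arise at different rates in the two groups. As a rough illustration, if a fifth of coded cases were false, vaccinees would need half the false-code rate to produce a ratio of 0.90. With the same clinicians seeing both groups equally often, I see no reason for such a gap. Shared errors could dilute a real effect, but equal true rates with equal errors give equal coded rates.

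Working further back, I reach the exclusion, which removes only recognised dementia. People already declining might be less likely to complete two doses, leaving more undiagnosed cases among the comparators to surface later. That deserves attention in the real cohort, but it requires an underlying difference in cognitive health, and you are supposing groups that develop dementia alike. Similar clinical contact should keep their undiagnosed backlogs similar, and the six-month delay removes some imminent diagnoses. An apparent benefit that faded with follow-up would make me revisit this.

I also wonder whether vaccinees get credit for dementia-free time while completing their doses. They don't, because each matched set starts on the same date, with the exclusions applied to everyone up to that date.

So, under your assumptions, I would expect a hazard ratio close to 1.0, within sampling error. The single-code definition may misstate absolute incidence in both groups, but it should not manufacture protection or harm. I would draft the shells as planned, with events, person-years, weighted rates and the hazard ratio with its interval, and label the outcome as diagnosed dementia.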